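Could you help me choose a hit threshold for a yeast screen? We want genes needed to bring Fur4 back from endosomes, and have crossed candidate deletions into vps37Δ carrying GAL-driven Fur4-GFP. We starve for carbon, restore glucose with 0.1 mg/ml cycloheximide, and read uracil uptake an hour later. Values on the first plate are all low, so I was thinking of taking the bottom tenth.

Repeat the plate without cycloheximide before setting any threshold. The drug abolishes detectable Fur4 recycling even in your vps37Δ parent, so your bottom tenth would not identify recycling genes.

Limit synthesis through the promoter instead: give galactose for 90 minutes and glucose for 20, starve for about an hour, then restore glucose alone. Score recovery as 100 × uptake / pre-starvation uptake. Put the parent on every plate both untreated and with the drug, to define normal and blocked recovery. Once those controls separate clearly, pursue deletions that repeatedly fall near the blocked value.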